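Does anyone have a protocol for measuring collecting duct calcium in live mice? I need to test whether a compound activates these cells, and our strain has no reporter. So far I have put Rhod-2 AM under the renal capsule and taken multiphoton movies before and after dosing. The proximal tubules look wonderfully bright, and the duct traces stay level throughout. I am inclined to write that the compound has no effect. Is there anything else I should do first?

**Best answer:** Repeat the experiment with dye delivered by micropuncture, because your ducts probably contain almost no indicator. The subcapsular route favours proximal tubules, whose brightness tells you nothing about duct loading. Adding the anion transport inhibitor sulfinpyrazone will not fix it, which suggests that the dye has trouble getting there. That explanation is unproven, and support for the route is limited to qualitative imaging, so treat these settings as a pilot.

1. Immobilise the exteriorised kidney with room for a micromanipulator.
2. Make up Rhod-2 AM in DMSO and bring it to about 100–200 µM with saline. Use a sharp glass pipette with an opening of a few micrometres.
3. Inject a filterable green tracer into a vein. Superficial distal segments are the ones it reaches late.
4. Slowly infuse dye into such a segment or the neighbouring interstitium. Neither is known to be superior. A subcapsular bleb means you need to go deeper. Treat several spots, remove the pipette, and wait about 30 minutes for de-esterification.
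5. Recognise collecting ducts by their branches and cobblestone cells. **Require their cytoplasm to be clearly brighter than in uninjected areas**, with flow intact. Otherwise, change the dose or location. Leave out damaged cells and punctate mitochondrial staining.
6. Check that the signal holds for a whole session, then acquire equal baseline and response periods at about 1 Hz. Calculate (cell − background)/(resting cell − background), measuring rest between peaks.
7. Test changes in average signal and peak rate against vehicle, with n equal to the number of mice. Follow lumen width as a rough guide to flow, which itself affects calcium.
8. Apply ATP locally at the end. A cell that ignores ATP too cannot support your negative conclusion.

Once loading works, expect some cells to spike about threefold without any compound, so a spike after dosing proves little. Also avoid reporting a percentage of responders, since uptake is probably uneven.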